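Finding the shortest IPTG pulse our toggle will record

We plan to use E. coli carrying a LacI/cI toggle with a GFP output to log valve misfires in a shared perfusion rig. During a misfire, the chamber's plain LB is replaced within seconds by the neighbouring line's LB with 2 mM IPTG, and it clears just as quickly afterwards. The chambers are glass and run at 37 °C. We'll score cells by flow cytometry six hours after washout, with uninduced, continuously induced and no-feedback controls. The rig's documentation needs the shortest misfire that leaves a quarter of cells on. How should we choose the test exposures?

Start from what has to happen inside the cell before the IPTG leaves. At 2 mM, entry should be quick even without the permease, and your fluid exchange takes seconds, so neither is likely to set the threshold. IPTG lingering after washout could make a short pulse act like a longer one, but glass holds essentially none, and the intracellular pool should drain within minutes.

The slow step is getting rid of LacI. IPTG inactivates it without destroying it, so cI must accumulate and shut off lacI, after which the existing repressor has to be diluted by growth. Wash out too early and that repressor becomes active again, pulling the cell back off. Unless your LacI carries a degradation tag, commitment probably takes several doublings. A series confined to seconds or minutes could therefore come back entirely blank from a perfectly good toggle.

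You would also get blanks if cells switched but could not hold the state, for example with temperature-sensitive cI857 at 37 °C. Continuous induction does not test retention, but a long pulse followed by washout does, so the series itself can cover this. Conversely, leftover GFP might pass for memory, although six hours of growth should dilute it heavily, and your no-feedback control shows where to put the gate.

I would run exposures of 5, 15, 30, 60, 120, 240 and 480 minutes, each scored six hours after its own washout, at the cell density and flow used in service. Then place four or five evenly spaced exposures across the interval containing 25% on, repeat with three independent cultures, and report the interpolated crossing with its uncertainty. Record the doubling time alongside it, since the threshold will move with growth rate.

I am fairly confident the answer will be tens of minutes to hours. If so, the documentation should say plainly that briefer misfires can go unrecorded.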